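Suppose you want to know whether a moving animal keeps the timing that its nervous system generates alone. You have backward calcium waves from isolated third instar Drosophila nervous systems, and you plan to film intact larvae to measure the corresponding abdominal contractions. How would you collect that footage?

You could leave the camera running, but over 99% of your film would show something else, and most reversals would end within two waves. Instead, tie a single filament of dental floss around the thorax. Larvae then crawl backward in runs, reportedly three to ten waves long. Their abdominal phases are not detectably different from the isolated pattern, although each cycle takes about a third as long. So check that your strain responds and recovers, film this induced crawling, and make your comparison in fractions of a cycle.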